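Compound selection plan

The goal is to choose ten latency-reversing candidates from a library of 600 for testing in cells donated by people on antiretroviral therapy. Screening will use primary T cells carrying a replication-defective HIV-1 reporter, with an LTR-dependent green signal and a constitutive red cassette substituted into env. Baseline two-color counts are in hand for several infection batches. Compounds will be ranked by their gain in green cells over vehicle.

Ranking will wait until the reporter is qualified. A promoter cassette between the tat/rev exons can leave too little Tat and Rev for cells to respond, causing us to discard useful drugs. Reports are inconsistent across groups, so we will test for this directly.

First, we will obtain an env-defective reporter whose cassette follows both second coding exons, at the expense of Nef. This will be the default screening construct.

Second, parallel transfections will compare gag-normalized tat/rev RNA from each reporter with that from its parent. Infected cells will also receive PMA and ionomycin. Low RNA together with a weak response will disqualify a construct. Rescue by an activator plus a histone deacetylase inhibitor will not count in its favor, because that combination can mask Tat deficiency.

Third, we will titrate the stocks and match constructs and batches on total red percentage, since heavier infection shrinks the latent pool.

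We will then score each compound as the green fraction of red cells minus the same fraction in its batch's vehicle wells, and advance the top ten.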